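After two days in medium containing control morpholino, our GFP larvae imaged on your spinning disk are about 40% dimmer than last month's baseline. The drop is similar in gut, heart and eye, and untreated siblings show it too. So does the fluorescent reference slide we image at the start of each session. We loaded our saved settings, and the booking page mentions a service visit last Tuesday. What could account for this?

The microscope has almost certainly changed, probably at Tuesday's service, since a dimmer reference slide cannot be explained by your fish or morpholino.

Most likely, less 488 nm light is reaching the sample after realignment or recalibration, as saved settings restore a percentage rather than actual power. Otherwise, a filter, camera gain or readout mode may have changed.

Send the facility your slide images from before and after Tuesday, and ask for the service report and a power measurement at the objective. Low power calls for realignment or recalibration. If it is normal, compare image metadata, check the filters and clean the objective.

Meanwhile, carry on comparing against siblings imaged in the same session. Slide normalization gives only an approximate link to last month, so take a new baseline once this is fixed.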